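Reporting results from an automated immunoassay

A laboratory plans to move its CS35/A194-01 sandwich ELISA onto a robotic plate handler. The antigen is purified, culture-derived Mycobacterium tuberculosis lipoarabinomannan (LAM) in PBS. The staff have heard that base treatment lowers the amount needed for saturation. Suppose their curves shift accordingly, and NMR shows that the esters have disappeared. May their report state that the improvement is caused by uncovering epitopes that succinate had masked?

They may offer unmasking as the likely explanation, but they cannot assert it as the cause. What they can state outright is that deacylated LAM saturates this sandwich at about 8- to 10-fold lower concentration than native LAM.

Succinate sits on roughly a third to a half of the arabinan termini that CS35 recognizes, which makes masking by these and other esters persuasive. Yet the same reaction removes the anchor's fatty acids, and this could separate aggregates into more molecules available for capture. The esters would vanish from the spectrum in either case.

The supporting comparison runs as follows.

1. Divide the LAM. Incubate one portion in 0.25 N NaOH, with two hours at 37 °C as an initial choice, and mock-treat the other.
2. Neutralize, desalt and equalize the portions by recovered carbohydrate, so that losses do not bias the curves.
3. Coat wells overnight at 4 °C with CS35 at 10 µg/mL in PBS. Block for 60 minutes with 1% BSA.
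4. Dispense twofold dilutions in PBS from 12.5 ng/mL, and incubate for 90 minutes at room temperature.
5. Apply biotinylated A194-01 at 250 ng/mL, streptavidin-HRP for 25 minutes, and finally TMB, washing between reagents.
6. If no shift appears, recheck recovery and verify by HSQC that the acylated arabinose cross peak near 4.85 ppm (¹H) and 79.2 ppm (¹³C) is absent.

Shortening the robot's program by coating LAM directly onto polystyrene would reverse the verdict. Deacylation sharply reduces the CS35 signal there, most likely because LAM adheres poorly without its fatty acids.

The laboratory should keep the capture format and write: "Deacylation lowered the concentration required for saturation, probably at least in part by exposing ester-masked epitopes, although aggregate dispersal may contribute."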